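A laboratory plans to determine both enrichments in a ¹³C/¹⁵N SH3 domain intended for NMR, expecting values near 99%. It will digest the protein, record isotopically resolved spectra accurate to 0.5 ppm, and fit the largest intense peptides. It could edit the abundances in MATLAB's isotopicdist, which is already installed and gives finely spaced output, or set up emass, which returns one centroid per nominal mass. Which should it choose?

The first option takes a numerical method arranged for one kind of problem and changes only its inputs. Any assumptions built into the method remain, and may no longer hold. Closely spaced output offers no protection, since a curve can be finely drawn and still lie in the wrong place.

In this case, the method was arranged for molecules made mostly of light isotopes. The fit must distinguish carbon and nitrogen shifts that differ by only 6.3 mDa. If predicted peaks are displaced, tight matching rejects the true partners, while loosening the tolerance to 2–5 ppm admits many wrong pairs of enrichments.

The laboratory should choose emass. Near full labeling, otherwise default isotopicdist can err by more than 5 ppm for peptides, ten times this instrument's error. Its Fourier window, point count and monoisotopic reference are the likely cause, but the evidence is slight, and widening the window is not an established cure.

The analyst should first verify that emass at 100% gives the independently calculated fully labeled mass well within 1 ppm. Both enrichments can then be searched, down to steps of 0.1 percentage point, with patterns scaled to a maximum of 100. Peaks are matched within 1 ppm, and unmatched simulated peaks are assigned zero observed intensity. An acceptable fit has a compact minimum with a root-mean-square error below about 10.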